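The G42 mouse line is meant to show you where to put your electrode, by making fast-spiking inhibitory neurons glow. In neocortex, it does. Move to piriform cortex, and the glowing cells have broad spikes and slower firing. What a label selects depends on where you use it, so a new setting calls for independent identification.

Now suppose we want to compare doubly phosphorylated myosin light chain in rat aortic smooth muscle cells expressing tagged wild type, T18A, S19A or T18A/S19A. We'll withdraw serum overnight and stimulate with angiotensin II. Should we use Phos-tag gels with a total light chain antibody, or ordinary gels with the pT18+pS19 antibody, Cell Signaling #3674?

The antibody is our glowing label, and going from native protein to mutants is our change of brain region. In pig endothelial cells, it looks faithful in native lysates and by immunofluorescence. Yet on blots it detects S19A, phosphorylated at just T18, as well as wild type, leaving the other two mutants blank. We should suspect the same false di-phosphorylation in muscle, provided its active kinases modify T18.

So choose Phos-tag, at 30 μM with 60 μM MnCl2 in a 10% gel. Reading upwards, the bands carry zero, one and two phosphates. Divide the two-phosphate density by the total. Before using #3674 on these mutants, probe a parallel blot and see whether it lights up S19A's one-phosphate band.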